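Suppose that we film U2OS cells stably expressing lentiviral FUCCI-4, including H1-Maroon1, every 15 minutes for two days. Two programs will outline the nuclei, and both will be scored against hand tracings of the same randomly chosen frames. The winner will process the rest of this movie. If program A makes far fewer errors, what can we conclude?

**Model answer.** A label bound to working machinery can disturb it. Here, stable H1-Maroon1 can slow U2OS proliferation, possibly through effects on chromatin. That is why timing experiments should omit it, and avoid sorting the often arrested cells brightest for Cdt1 and SLBP as G1.

To mislead us, however, the disturbance must enter a claim about unlabelled cells. This claim concerns only one set of images. Even if the cells divide slowly or have unusual nuclei, both programs face identical frames, drawn from the very movie to be processed.

We can conclude that A outlines these nuclei better, and use it with the line and movie as they are.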